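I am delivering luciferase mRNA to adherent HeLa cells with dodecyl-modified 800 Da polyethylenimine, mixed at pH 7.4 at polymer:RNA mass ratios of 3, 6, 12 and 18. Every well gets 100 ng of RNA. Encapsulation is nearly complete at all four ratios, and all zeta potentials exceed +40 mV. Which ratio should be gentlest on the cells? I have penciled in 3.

Measure diameters after your usual complexation time before predicting viability. Ratio 3 can aggregate despite that encapsulation and charge, making it both the most toxic and the brightest, probably because aggregates settle onto cells.

If it is micron-sized, remake it at pH 5.4 with identical polymer and RNA amounts, including buffer-only and polymer-only controls. Smaller particles with recovered viability implicate aggregation, although pH may change other properties. In that case, 6 or 12 may be gentler if dispersed. Evidence across polymers is thin, so confirm viability at each ratio.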